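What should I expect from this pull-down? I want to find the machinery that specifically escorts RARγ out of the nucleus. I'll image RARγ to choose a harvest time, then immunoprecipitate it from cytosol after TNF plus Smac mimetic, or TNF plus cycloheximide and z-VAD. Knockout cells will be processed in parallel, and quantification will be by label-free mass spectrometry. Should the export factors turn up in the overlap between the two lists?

People will warn you about proteins sticking to the beads, but your knockout samples cover that. Look instead at the assumption that two lethal treatments which put a protein in the same place got it there by the same means. During cell death, a nuclear protein can emerge on its own or as part of a wider release, and finding it in the cytoplasm doesn't tell you which.

Your overlap is a useful filter only if both arms use RARγ-specific machinery, and there's reason to doubt that. With TNF plus Smac mimetic, RARγ comes out while its close relative RARα stays in. With TNF, cycloheximide and z-VAD, both come out. The cause of that broader release isn't known, so I can't predict your second list. Still, requiring a protein to appear on it could discard the very factor you want, while keeping partners that simply bind RARγ once it arrives.

Before paying for mass spectrometry, add RARα to your imaging under both cocktails. The evidence for the difference is mostly representative images from different cell types, so you need to see it in yours. Keep the cells, staining method and time points the same, and include times before rupture. Compare each receptor's cytoplasmic share with untreated replicates, and blot your fractions for both endogenous proteins. Then draw candidates from the treatment and time at which RARγ moves alone, most likely TNF plus Smac mimetic at about two hours. Analyze any arm in which both receptors move separately, and don't reject a candidate for being absent from it.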